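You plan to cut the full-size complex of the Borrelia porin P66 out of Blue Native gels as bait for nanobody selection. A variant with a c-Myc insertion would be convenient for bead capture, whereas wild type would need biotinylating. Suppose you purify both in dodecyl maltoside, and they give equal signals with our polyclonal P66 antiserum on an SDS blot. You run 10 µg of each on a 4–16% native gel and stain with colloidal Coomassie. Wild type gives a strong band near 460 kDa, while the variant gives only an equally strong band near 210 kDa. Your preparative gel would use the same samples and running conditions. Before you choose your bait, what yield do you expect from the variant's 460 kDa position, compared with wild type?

The analytical gel is already a small version of the proposed preparation, with the same samples and running conditions. From 10 µg loaded, a strong band probably holds several micrograms. Colloidal Coomassie should reveal a few tens of nanograms in a compact band, perhaps nearer a hundred against native gel background. Seeing nothing at 460 kDa therefore puts the variant there at no more than roughly a few percent of wild type.

The equal antiserum signals do not raise that estimate. SDS takes the complex apart, so the blot reports total P66 regardless of its assembly. It does argue against underloading or wholesale degradation, as does the strong 210 kDa band. Poor staining is no better an explanation, since a short Myc insertion should hardly alter dye binding, and the variant stains well lower down.

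Could the intact complex simply migrate faster? Bound detergent and dye make native masses approximate, but adding roughly a kilodalton per subunit is unlikely to halve the apparent size. A smaller assembly is the more natural reading. The insertion might prevent the larger complex from forming, or weaken it so that it separates in detergent or during electrophoresis. These data cannot distinguish those causes, but either leaves the 460 kDa slice nearly empty.

Reassembly on scaling up also seems unlikely. Loading more of the same stock across a wider well leaves its concentration essentially unchanged. If subunits exchange quickly, the analytical gel already shows which form wins, and if they exchange slowly, another run of a few hours offers no extra opportunity. Even a tenfold larger load would probably put at most a microgram or so at that position before elution losses, against tens of micrograms for wild type.

I expect essentially no usable yield from the variant at 460 kDa, at most a few percent of wild type and possibly none, and I am quite confident of that. I would use wild type as bait and biotinylate it lightly, checking once that the labelled, eluted material still runs near 460 kDa before starting selection.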